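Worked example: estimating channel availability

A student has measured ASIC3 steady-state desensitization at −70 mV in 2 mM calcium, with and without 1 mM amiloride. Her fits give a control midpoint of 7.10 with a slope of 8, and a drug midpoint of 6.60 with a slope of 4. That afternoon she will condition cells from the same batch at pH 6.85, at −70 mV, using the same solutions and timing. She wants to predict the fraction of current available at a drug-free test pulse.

Before reusing a fitted curve, check that the conditions carry over. Amiloride is a charged pore blocker, and its shift of ASIC3 desensitization largely disappears at positive voltage, where block weakens. A curve obtained at negative voltage would therefore exaggerate protection in a strongly depolarized cell. Here both the measurement and the planned experiment are at −70 mV, so the fits apply directly.

Calculate the available fraction as 1/[1 + 10^(n(pH50 − pH))], using each curve's own slope because amiloride flattens the relationship.

For the control, the exponent is 8 × (7.10 − 6.85) = 2, giving 1/101, or about 1%. With amiloride, it is 4 × (6.60 − 6.85) = −1, giving 1/1.1, or about 91%.

She should therefore expect almost complete desensitization without the drug and a mostly preserved response with it. As usual, she should normalize to the response evoked from pH 8 and run controls alongside the treated cells. The prediction requires neither a voltage correction nor any knowledge of where amiloride binds.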